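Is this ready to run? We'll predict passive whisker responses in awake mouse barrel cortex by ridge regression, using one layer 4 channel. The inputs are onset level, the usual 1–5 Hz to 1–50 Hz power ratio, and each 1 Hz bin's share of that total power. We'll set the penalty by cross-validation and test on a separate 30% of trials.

A summary carried over from another condition always makes me pause, since a model can't recover what its inputs leave out. That ratio comes from anesthesia, and as the sole spectral predictor in awake barrel cortex it understates predictability, probably because waking states also differ above 5 Hz.

But that loss requires the rest of the spectrum to be discarded, and you keep it. The ratio for any wider band on that grid is just a sum of your bins, which the regression can already form.

Go ahead, leaving the 1–5 Hz ratio as it is. Choose the penalty within the training trials, score the test trials once, and report variance explained with your list of inputs.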